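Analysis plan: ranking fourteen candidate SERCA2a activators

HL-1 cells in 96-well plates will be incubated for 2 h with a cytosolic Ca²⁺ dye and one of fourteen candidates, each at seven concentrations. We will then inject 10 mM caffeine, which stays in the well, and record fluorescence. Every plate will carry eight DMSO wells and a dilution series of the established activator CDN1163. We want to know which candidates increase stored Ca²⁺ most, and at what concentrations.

DMSO will define 100%. CDN1163 will show only that a plate responds, because along with raising the peak it can stretch half-decay from a few seconds to nearly a minute at high doses. Decay in caffeine mainly reflects Na⁺/Ca²⁺ exchange, and SERCA activation need not slow it. Delayed clearance inflates area and possibly the peak, so scaling to CDN1163 could undervalue cleaner candidates.

We will record 10 s of baseline and sample at least every 2 s for two to three minutes. Since evidence for the slowing comes from one set of conditions, we will first pilot the top CDN1163 dose.

Each well will yield two values:

- Amplitude is 100 × ΔF / mean same-plate DMSO ΔF, where ΔF = peak − baseline.
- Half-decay is the time from the peak to baseline + ΔF/2, given as a lower bound if never reached.

Doses exceeding twice the DMSO half-decay will be flagged as confounded, with this unvalidated threshold adjusted to replicate scatter. Ranking will use maximal amplitude and EC₅₀ at unflagged doses. An EC₅₀ requires a plateau, and bell-shaped curves will be listed separately. Hits will proceed to a microsomal ATPase assay.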